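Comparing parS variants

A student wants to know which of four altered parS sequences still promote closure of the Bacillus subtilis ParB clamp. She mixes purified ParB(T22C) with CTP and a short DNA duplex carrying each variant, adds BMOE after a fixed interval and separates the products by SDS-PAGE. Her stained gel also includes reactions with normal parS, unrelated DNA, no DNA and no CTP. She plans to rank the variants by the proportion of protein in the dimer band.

A hasty ranking by dimer intensity alone would mistake uneven gel loading for differences in closure, and would credit the variants with cross-linking that occurs without parS. Using proportions and the control lanes deals with both errors.

A more serious problem arises when this cross-link is used in cells to estimate chromosome association. There, hydrolysis-proficient ParB gives barely any dimer, apparently because much of the localized protein is open, while hydrolysis mutants close largely without parS. That question requires a direct measurement such as ChIP-qPCR.

This student, however, is working with purified protein and asking about closure itself. Under these conditions ParB(T22C) gives a clear dimer with CTP and parS, so her usual analysis is appropriate.

1. Keep protein, CTP and DNA concentrations, temperature and timing identical across reactions. Avoid thiol reducing agents before cross-linking, because they consume BMOE, and quench every reaction after the same interval.
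2. Scan the gel within the linear range of the stain and subtract local background from each band.
3. Calculate the dimer fraction for each lane as F = dimer / (dimer + monomer).
4. Confirm that normal parS with CTP gives a value well above those with unrelated DNA, no DNA and no CTP.
5. Express each variant's activity as (F variant − F unrelated) / (F normal − F unrelated). A value near one means that it performs like normal parS, and a value near zero means no detectable stimulation.
6. Repeat with independently assembled reactions, and rank only those variants whose differences exceed the scatter. If several match normal parS, try less DNA or a shorter incubation, since a plateau can hide differences.

Cross-linking is not perfectly efficient, so F is a comparative index of closure. The student can report it as such and rank the four sequences as she intended.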